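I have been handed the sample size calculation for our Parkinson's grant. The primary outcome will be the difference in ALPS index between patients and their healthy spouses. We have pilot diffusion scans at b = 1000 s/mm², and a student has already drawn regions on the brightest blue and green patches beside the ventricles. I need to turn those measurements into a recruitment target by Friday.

Those regions were chosen by colour alone, which shows only the dominant fibre direction. A minority of left–right fibres can raise Dxx, and therefore ALPS, while barely changing hue or FA. That could distort both my variance and my group difference.

I will divide the middle eigenvalue by the smallest, darken voxels above 1.8, and confirm that this rule of thumb spares coherent tracts. Then I will redraw the regions clear of darkened voxels, with diagnoses hidden. Since this lowers ALPS partly by construction, I will calculate recruitment from both versions.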